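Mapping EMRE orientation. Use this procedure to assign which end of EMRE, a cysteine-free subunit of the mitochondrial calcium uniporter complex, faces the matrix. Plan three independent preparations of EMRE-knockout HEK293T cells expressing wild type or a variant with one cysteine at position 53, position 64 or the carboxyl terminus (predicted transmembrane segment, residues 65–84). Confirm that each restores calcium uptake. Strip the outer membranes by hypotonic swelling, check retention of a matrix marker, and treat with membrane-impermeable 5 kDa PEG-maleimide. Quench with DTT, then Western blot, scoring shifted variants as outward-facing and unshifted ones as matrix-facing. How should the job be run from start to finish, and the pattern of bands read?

Let's start with what cysteine accessibility mapping relies on: a sealed membrane of uniform orientation, no competing cysteines in the target, and an exposed thiol. Mitoplasts and cysteine-free EMRE supply the first two. The third is less certain, because EMRE packs against MCU and position 64 sits at the membrane's edge.

Could burial reverse our assignment? We have sites on both sides of a single helix, so burying the outward ones would leave everything unshifted, an obviously inconclusive result. A shift on just one side fixes the orientation.

For each of the three preparations, we confirm restored calcium uptake, isolate mitochondria, swell them and check matrix marker retention. We label in reductant-free buffer near pH 7, starting with roughly 1 mM PEG-maleimide for 30 minutes, alongside untreated and detergent-solubilised aliquots. We quench with excess DTT before lysing the intact samples, then run a Tricine gel and blot for EMRE.

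Wild type should never shift, while labelled variants gain an apparent 5 kDa or more. We expect the carboxyl-terminal cysteine to shift in intact mitoplasts, with 53 and 64 shifting only in detergent. That puts the amino terminus in the matrix and the carboxyl terminus in the intermembrane space. The reverse pattern gives the opposite orientation, and a site unreactive even in detergent goes unscored.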